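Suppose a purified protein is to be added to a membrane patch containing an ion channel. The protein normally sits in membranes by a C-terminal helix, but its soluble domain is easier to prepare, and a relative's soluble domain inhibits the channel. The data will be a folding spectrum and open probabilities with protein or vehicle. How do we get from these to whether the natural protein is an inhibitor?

Record with full-length protein first. A patch reports only on the molecule supplied, at the dose supplied, so a flat response could reflect no regulation or a missing part.

Folding cannot separate these: anchorless Bcl-xL folds yet fails on IP3R1 where full-length inhibits. Nor can kinship, since purified anchorless Bcl-2 works.

It follows that you must verify the tail by intact mass, as production can clip it, and demonstrate activity in another membrane assay. Other proteins may differ, so compare both forms, trying higher doses before calling yours inactive. If only full-length works, use it.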